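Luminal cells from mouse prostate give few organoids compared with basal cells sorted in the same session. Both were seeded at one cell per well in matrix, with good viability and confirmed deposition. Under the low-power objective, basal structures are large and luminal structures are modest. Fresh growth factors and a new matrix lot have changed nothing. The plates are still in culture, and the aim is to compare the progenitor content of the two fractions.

**Possible cause:** Luminal progenitors may be making clones too small to see. Visual scoring then penalises that fraction, however consistently it is done.

**Action:** Test the contents of the wells, especially those scored negative.

1. Log what is visible, leaving the cultures unfixed.
2. Dissociate all wells separately and replate them under conditions known to support colonies from both prostate lineages. Use the whole harvest unless the clone is large.
3. Calculate frequency as wells producing epithelial colonies divided by wells tested.
4. Calculate each clone's output as colonies divided by the fraction replated. Present its median and spread apart from frequency.
5. Tabulate visibility against colony production for both fractions.

**Interpretation:** A gap that closes after replating came from visibility. A remaining gap supports a frequency difference under these conditions. Return to visual scoring only if, in both fractions, nearly all visible structures yield colonies and almost no blank wells do.

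**Caution:** The roughly twofold undercount for mammary luminal cells may not apply to prostate. Your own table will show the size of any error.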